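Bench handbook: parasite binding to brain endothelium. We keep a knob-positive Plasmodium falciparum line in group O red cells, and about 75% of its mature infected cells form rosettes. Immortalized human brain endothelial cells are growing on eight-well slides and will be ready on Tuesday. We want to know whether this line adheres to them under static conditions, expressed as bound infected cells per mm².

1. Add unpurified, synchronized rings in heparin-free endothelial medium, so they reach the monolayer before rosettes form. Rosettes probably shield mature infected cells, and purifying those cells makes them clump together.
2. Coculture overnight at 37°C in 5% CO₂, so the adhesin appears with contact already made.
3. Remove the chambers and support the slide face down in warm, bicarbonate-free RPMI for 30 minutes. Gravity clears unbound cells, whereas rinsing breaks this weak adhesion.
4. Fix, stain and count. Results differ between laboratories, so check the benefit against identically washed, one-hour trophozoite wells.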